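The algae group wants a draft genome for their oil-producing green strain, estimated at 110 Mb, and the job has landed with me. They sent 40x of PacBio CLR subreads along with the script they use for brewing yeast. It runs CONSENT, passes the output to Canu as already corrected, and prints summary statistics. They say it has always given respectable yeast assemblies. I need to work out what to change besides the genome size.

Success in yeast gives me little reassurance. A 12 Mb genome can hide a mismatch between CONSENT and Canu that becomes severe near 100 Mb. With this alga, the script could make NGA50 ten to thirty times smaller and leave only about two-thirds of the expected sequence. My main edit is therefore to feed Canu untouched subreads and let it correct them itself.

I will add two miniasm branches, one using CONSENT reads and one using raw reads with polishing afterward. Miniasm can do well on reads that fail in Canu, but early correction sometimes breaks up its contigs too. I will choose among the branches using the actual algal data, since simulations can make Canu look better than it is.

For each, I will record base accuracy, total length and length in contigs above 50 kb, looking for both lengths to be near 110 Mb. NGA50 and misassembly counts need a close reference, so without one I will use NG50. The evidence behind my concern is limited, and these checks will show which route suits this strain.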